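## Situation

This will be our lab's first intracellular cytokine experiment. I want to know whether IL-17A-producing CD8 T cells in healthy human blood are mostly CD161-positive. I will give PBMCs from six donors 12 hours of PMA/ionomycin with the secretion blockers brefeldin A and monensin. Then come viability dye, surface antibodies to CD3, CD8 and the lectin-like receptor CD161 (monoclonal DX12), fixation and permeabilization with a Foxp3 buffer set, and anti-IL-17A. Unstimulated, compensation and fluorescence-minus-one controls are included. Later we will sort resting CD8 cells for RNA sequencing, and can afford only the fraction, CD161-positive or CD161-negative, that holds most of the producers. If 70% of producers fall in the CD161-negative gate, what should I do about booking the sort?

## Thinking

Your sort will divide cells by CD161 at rest, whereas your assay reads it after 12 hours of strong stimulation. Staining afterwards works for markers that stay put, so the question is whether a negative producer was negative to begin with.

The Foxp3 buffer could damage an epitope, but you bind DX12 before fixing, so that is an unlikely explanation. Spillover and dead cells are reasonably covered by your controls and viability dye. None of those controls, however, tells you what a stimulated cell used to display.

PMA drives several receptors off the surface, and CD161 is known to fall on activated cells. Brefeldin A and monensin also hinder the delivery of replacements, and 12 hours leaves plenty of time for loss. I also know, as background about human blood, that IL-17-producing CD8 cells are mainly CD161-bright MAIT cells. A 70% negative result would therefore be surprising as biology, but quite natural as receptor loss. MAIT cells are prone to dying after strong activation too, which would push the result the same way.

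Could you just compare CD161 in stimulated and unstimulated tubes? A drop would be suggestive, but producers are so rare that they could change gates while the overall percentage hardly moved. Shorter stimulation would lessen the problem without establishing where they came from. Separating the cells beforehand would establish that.

I think it more likely than not that your 70% would mislead you, although I cannot be sure of the extent of loss under your conditions. So hold off booking the sequencing sort, and first do a small sort of resting CD8 cells from two or three donors into CD161-positive and CD161-negative fractions. Stimulate them separately and stain for IL-17A, letting the tube define each cell's origin. Multiply producers recovered per cell plated by that fraction's share of resting CD8 cells, since you want the fraction holding the most producers. Then book whichever wins, which I expect to be the CD161-positive one.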